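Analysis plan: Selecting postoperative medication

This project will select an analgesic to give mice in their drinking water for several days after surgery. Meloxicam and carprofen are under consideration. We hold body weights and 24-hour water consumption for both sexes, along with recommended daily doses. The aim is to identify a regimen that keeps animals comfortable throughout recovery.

The primary criterion will be drug concentration at the end of the light phase. Achieved daily dose is insufficient because mice concentrate their drinking in the night.

Candidates will first be screened using remaining fraction = 0.5^(hours without drinking ÷ half-life). Meloxicam halves about every 2.3 hours, leaving roughly a sixth by midday and falling below its estimated therapeutic range during the day. We will exclude five days at 20 mg/kg/day outright, because it can also damage the gut and make mice seriously ill, females especially.

Carprofen will proceed under veterinary review, with separate perioperative cover. Plasma from the ends of both phases will be summarized by sex, early and late in treatment, without averaging across phases. Safety assessment will include weight loss and histology at several stomach and small-intestinal sites. Low evening levels or injury will prompt a different drug or route.

Because plasma targets are uncertain and tissue effects may persist, we will also assess afternoon pain directly. Treated, unoperated mice will show which behavioral changes the drug itself causes.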